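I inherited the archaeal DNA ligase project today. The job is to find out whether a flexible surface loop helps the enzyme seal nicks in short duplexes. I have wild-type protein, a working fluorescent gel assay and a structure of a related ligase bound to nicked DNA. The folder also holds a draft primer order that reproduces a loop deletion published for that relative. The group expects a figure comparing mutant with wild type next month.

Suppose that mutant comes out nearly dead. What would I know? Only that something between the endpoints matters. An annotated loop can include an ordered hinge residue that holds the DNA in place, and I could end up crediting the whole loop with one side chain's work. Normal binding would not settle it, and neither would activity on a longer duplex, which might forgive one lost contact.

So before ordering, I will put both endpoints on the relative's structure and mark nearby DNA contacts, watching for conserved arginines and lysines. My main deletion will stay inside the disordered, variable stretch and keep all of them. I will still make the published version, paired with an add-back restoring just the suspect residue. If none stands out, I will shorten the deletion from each end separately. Each suspect also gets an alanine substitution in intact ligase.

Then I will titrate everything a thousandfold and compare how much enzyme seals the same fraction of nicks. An active interior deletion and add-back, alongside a weak point mutant, would identify the hinge. A folded but weak interior deletion would point to the body.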